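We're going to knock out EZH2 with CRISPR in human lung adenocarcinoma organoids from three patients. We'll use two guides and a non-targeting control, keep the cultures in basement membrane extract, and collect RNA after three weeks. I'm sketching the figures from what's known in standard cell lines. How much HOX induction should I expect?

Your expectation comes from cells living under different conditions from yours. Genes differ in how readily they escape once a repressor is gone, and the growth environment can change which ones do. Flat cell lines may therefore overpredict HOX induction in your organoids, leaving you to blame perfectly good guides.

In mouse KRAS-driven, Trp53-null lung adenocarcinoma, deletion induces Hox genes in monolayers but not in tumoroids or tumors. Residual promoter H3K27me3 probably keeps them off, while lineage genes that shed it, such as Foxp2, go up. That's one mouse model, so I can only suspect the same in human material.

Allow for no HOX induction at all, and look for lung-lineage changes. Establish the knockout by EZH2 and global H3K27me3 blots. To settle the matter, grow the same lines flat if they'll tolerate it, compare knockout with control within each format, and map H3K27me3 in the organoids to see whether HOX promoters keep it.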